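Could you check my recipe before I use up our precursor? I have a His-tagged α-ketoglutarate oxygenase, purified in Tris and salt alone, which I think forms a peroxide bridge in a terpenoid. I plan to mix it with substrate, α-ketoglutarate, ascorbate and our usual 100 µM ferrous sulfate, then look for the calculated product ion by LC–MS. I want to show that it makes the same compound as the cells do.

Drop the ferrous sulfate from your main reaction. Given that supplement, NvfI produces a stable isomer of its endoperoxide, indistinguishable by mass, and your enzyme could do likewise. Whether iron attacks the finished peroxide or alters catalysis, omitting it restores NvfI's natural product, and the metal already present sustains turnover. Set up a second tube differing only by 100 µM FeSO₄, and compare both with the cellular metabolite by retention time. Until you see the same product in both tubes, spend your precursor on the version with no iron added.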